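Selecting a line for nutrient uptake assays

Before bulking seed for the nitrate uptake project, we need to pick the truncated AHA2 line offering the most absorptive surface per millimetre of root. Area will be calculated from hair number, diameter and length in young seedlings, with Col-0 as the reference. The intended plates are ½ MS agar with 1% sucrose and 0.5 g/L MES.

The MES amounts to just 2.5 mM or so. At that level, truncation lines have shorter hairs than Col-0, while at 10 mM they have longer ones. Area estimates inherit this dependence.

1. Sow every candidate and Col-0 at both concentrations, so that a reversal is visible.
2. Match initial pH (5.7), potassium and seedling age, to isolate buffering.
3. Measure mature hairs, since growing ones understate the eventual surface.
4. Calculate hair area per millimetre as π × diameter × length × hairs per millimetre, because length alone does not settle area.
5. Test the genotype-by-buffer interaction on plate means, to avoid counting related hairs as independent.

Why would a stronger pump give shorter hairs? It exports enough protons to acidify weakly buffered agar, and medium at pH 5.0 shortens hairs even in Col-0.

Bulk the line with the greatest area at the buffer strength the assay will use. If the assay is in soil or liquid, where the ranking may not carry over, measure hairs there before choosing.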